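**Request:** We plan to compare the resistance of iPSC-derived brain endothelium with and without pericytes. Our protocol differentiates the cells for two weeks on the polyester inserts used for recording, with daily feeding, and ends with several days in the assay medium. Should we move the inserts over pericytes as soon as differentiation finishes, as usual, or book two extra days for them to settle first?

**Reply:** A pause might matter if the cells had just been disrupted, since the aftermath can be confused with their normal behaviour. T cells digested out of the brain's outer membrane, for example, reportedly survive stimulation poorly, possibly because of digestion stress. With brain endothelium, the concern is replating. Done without the ROCK inhibitor Y-27632, it can halve resistance, leaving a deficit whose repair by pericytes looks like induction.

Your endothelium, though, forms on the surface where it will be measured. It is never detached and has no need to reattach or spread, so there is no replating injury to wait out or treat.

Keep your usual schedule and medium. Move the inserts into wells with or without pericytes when differentiation ends, and begin daily readings.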